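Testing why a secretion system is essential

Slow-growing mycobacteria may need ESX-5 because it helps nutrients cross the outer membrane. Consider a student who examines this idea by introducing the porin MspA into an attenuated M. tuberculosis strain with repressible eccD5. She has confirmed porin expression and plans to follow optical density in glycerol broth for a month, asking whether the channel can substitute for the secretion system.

Her most consequential choice is the broth. Standard 7H9 supplies roughly 4 µM copper and 3.5 µM zinc, and each can independently inhibit this kind of strain. A copper-free formulation thus still understates rescue. Sensitivity can appear without repression, yet wild type expressing MspA grows normally.

A suitable litre contains 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g each of monosodium glutamate and ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, and 0.5 mg each of biotin and CaCl₂, with 0.5% glycerol and 0.01% tyloxapol. All strains grow more slowly in it. Iron is tolerated, so 40 mg/L ferric ammonium citrate may be added.

After three days with or without 100 ng/mL anhydrotetracycline, washed porin and vector cultures are started at OD600 0.01 with matched antibiotics, and the drug is renewed weekly. Rescue means that repressed porin cultures match unrepressed controls while repressed vector cultures remain inhibited. Growth must require glycerol, with EccD5 still depleted and the lipid PDIM retained.

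Because the supporting evidence is limited, she should also test each metal by adding it back alone.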